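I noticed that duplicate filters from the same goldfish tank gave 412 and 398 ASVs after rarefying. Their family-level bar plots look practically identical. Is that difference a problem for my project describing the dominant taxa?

No, that's good agreement. A gap of 14 ASVs is about 3.5%, well within what you'd expect from filtering, PCR and sequencing, and even rarefying again will shift the counts a little. The difference almost certainly lies in rare ASVs near the detection limit, which won't affect your description of the dominant taxa.

Go ahead and average the two filters' relative abundances, counting them as one sample for that tank because they're technical replicates. If you'd like a number for your methods, report their family-level Bray–Curtis dissimilarity as a measure of repeatability.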